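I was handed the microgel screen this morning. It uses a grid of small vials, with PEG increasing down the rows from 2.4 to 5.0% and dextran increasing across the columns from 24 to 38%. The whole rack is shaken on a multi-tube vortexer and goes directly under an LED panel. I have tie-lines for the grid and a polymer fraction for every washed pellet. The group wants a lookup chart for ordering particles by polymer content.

A quick chart indexed by PEG-rich endpoint would promise denser particles from extra dextran, and people could order differences they would never receive. Those endpoints assume equilibrium. These vials are cured fresh from shaking, when the phases seem to be partly merged, so I expect the row to matter much more than the column.

I'll index by total PEG in the vial, then. I need to fit pellet fraction = intercept + slope × total PEG and invert it for each requested value. I mustn't force it through zero, because the response is less than proportional. I won't extrapolate beyond the grid either.

Before fitting, I should confirm that all vials were comfortably two-phase and all pellets were swollen and spun alike. Did any rack sit around before illumination? Half an hour could push its values up noticeably, so I'd remake it.

This explanation hasn't been directly demonstrated, but each row gives me a check, with equal PEG across different tie-lines. If values climb with the endpoints along a row, our shaker may leave things nearer equilibrium, and I'll rethink the chart.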